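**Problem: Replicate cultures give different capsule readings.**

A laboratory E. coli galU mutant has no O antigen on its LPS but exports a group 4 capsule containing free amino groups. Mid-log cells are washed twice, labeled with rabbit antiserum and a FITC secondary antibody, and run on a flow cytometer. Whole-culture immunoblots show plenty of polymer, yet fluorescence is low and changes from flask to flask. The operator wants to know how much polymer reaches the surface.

**Likely cause:** Without an LPS anchor, capsule probably comes off live cells during handling. Dilute formalin is thought to hold it in place by cross-linking its amino groups, and polyclonal binding can survive this. Fixing only after labeling comes too late.

**Remedy:** Fix before the first wash.

1. Pellet gently once and resuspend at 2 × 10^7 cells/mL in PBS with 0.5% formalin (about 0.2% formaldehyde). Omit Tris, glycine and BSA, which consume fixative.
2. Agitate overnight at room temperature, then wash.
3. Incubate with titrated antiserum for one hour at 4°C.
4. Wash in PBS with 1% BSA and add secondary antibody for one hour on ice.
5. Wash, post-fix in 4% formalin for 20 minutes on ice, and acquire. Subtract the secondary-only mean from the sample mean.

**Confirmation:** Support for this remedy comes from a single polymer, so stain split cultures live and fixed, including a polymer-negative strain and preimmune serum. Adopt fixation if specific staining becomes stronger and steadier while controls stay negative. If staining falls, shorten the fixation.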